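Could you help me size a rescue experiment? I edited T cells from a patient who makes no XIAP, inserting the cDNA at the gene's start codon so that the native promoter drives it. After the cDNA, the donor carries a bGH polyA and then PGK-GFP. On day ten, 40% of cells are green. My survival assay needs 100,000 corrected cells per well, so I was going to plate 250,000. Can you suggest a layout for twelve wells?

Hold off on the layout, because 250,000 assumes that green cells make XIAP. Your GFP has its own promoter and shows only that the donor is present. Such a cassette can leave the upstream cDNA essentially silent, even across a polyA. The evidence comes from one other locus, and promoter interference is only the suspected cause, so test your donor.

1. Stain edited, unedited, donor-only and healthy cells for XIAP, and compare intensities.
2. Subtract the unedited background from the XIAP-positive fraction, then divide by the GFP-positive fraction. Trust GFP only if the ratio is near one.
3. If it is low, run junction PCR with one primer outside the homology arm. Frequent correct integration without protein means redesign, since sorting will not help.
4. Rebuild as cDNA without its stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. Keep the AAV genome below about 4.7 kb, and stain again.

Then plate 100,000 divided by the measured XIAP-positive fraction in each well, and assay both bulk and sorted cells.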